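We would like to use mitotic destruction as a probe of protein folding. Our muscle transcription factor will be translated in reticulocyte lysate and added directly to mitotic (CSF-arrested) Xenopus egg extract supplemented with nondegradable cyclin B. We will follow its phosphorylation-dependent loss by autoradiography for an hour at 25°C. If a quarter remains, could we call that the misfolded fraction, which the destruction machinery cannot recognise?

Most people would first worry that the extract had slipped out of mitosis, but your nondegradable cyclin holds it there.

My concern is that you are treating synthesis as though it delivered a bare chain. A mixture full of catalysts can leave other marks, creating a subpopulation that gets the wrong explanation. Radiochemists face this when the hot, basic step that installs fluorine also converts some of an amino acid derivative into its mirror image.

Your mixture contains kinases, which can phosphorylate the factor during translation. This protein happens to be destroyed at intermediate phosphorylation and spared once hyperphosphorylated. An early start lets more of it reach the spared state in mitotic extract, so you could count well-folded molecules as misfolded.

Divide the translation before interpreting the residue. Treat one portion for 30 minutes at 37°C with enough agarose-bound alkaline phosphatase to reduce it to its fastest band. Keep another untreated, and incubate a third with plain beads, since warming could itself affect folding. Put all three through desalting spin columns to remove beads and free label, then compare equal radioactivity in one extract. If only phosphatase shrinks the residue, prior phosphorylation explains at least part of your quarter, and what remains still needs independent evidence of misfolding.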